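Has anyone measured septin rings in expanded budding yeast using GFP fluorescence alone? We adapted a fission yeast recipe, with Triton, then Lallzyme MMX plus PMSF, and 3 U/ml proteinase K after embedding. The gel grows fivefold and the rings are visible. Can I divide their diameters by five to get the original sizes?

You could badly underestimate them, because a gel can swell more than its cells. With proteinase K this low, Lallzyme's own protease appears to help homogenize cells, and PMSF removes that help.

Repeat without PMSF, making sure that 3 U/ml is measured activity. Preserve GFP by dropping the initial Triton and including 0.05% fresh glutathione during gelation. Support for this is qualitative and comes from fission yeast, so test your species with and without inhibitor. Divide by five only when both cell widths and nuclear diameters have grown that much.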